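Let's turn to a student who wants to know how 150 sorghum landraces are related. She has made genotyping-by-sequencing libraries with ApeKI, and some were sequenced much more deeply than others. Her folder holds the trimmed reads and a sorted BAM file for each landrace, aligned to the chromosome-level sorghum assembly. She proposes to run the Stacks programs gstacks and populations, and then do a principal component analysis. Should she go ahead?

Deep libraries and Stacks might make you hesitate, so recall when the trouble occurs. Without a genome, you assemble tags within samples and then match them across samples by sequence. At that point cstacks can quietly lose most shared tags, particularly the deep ones. There you would pool sample-labelled consensus sequences, rerun ustacks with `-m 1`, filter by presence, and collapse tags at least 98% identical so that alleles don't become separate references.

But look at what is in her folder. Her reads are already aligned to the sorghum genome. Two landraces share a locus because their reads land at the same position. She never runs cstacks, and she builds no tag reference in which alleles could be duplicated.

So yes, she should proceed. She runs gstacks on the BAM files with her population map, exports SNPs with populations, and applies the ordinary checks on mapping quality, depth and missing data. Then she does her principal component analysis.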